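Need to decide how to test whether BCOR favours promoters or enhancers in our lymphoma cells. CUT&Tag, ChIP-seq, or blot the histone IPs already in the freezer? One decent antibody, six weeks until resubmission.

I'd do ChIP-seq, since it shows where BCOR sits and has worked for BCOR in lymphoma cells. Use two or three replicates of about 20 million cells, plus input. BCOR binds DNA indirectly, so fix with 2 mM DSG for 30 to 45 minutes, then 1% formaldehyde for 10. Book sequencing now, and check known BCL6 targets by qPCR before making libraries. Compare signal and the fraction of promoters and enhancers bound, since enhancers are more numerous.

CUT&Tag is better if cells are scarce or it's already routine in your lab, but its open chromatin bias could flatter promoters.

Blot the frozen IPs this week too, normalised to H3. That only shows association with the marks, but together with ChIP-qPCR it gives you a fallback if sequencing runs late. Don't read a tie or slight H3K4me1 lead as enhancer binding, since Polycomb proteins can spread around repressed promoters low in both marks. Whether BCOR, a PRC1.1 subunit, does so here needs the ChIP-seq.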